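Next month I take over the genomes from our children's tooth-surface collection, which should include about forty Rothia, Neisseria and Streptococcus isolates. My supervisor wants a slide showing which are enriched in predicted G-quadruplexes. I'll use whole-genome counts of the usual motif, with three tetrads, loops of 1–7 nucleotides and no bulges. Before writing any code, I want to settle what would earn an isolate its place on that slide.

Beating a genome-wide dinucleotide shuffle won't be enough. With mouth bacteria, I should expect roughly four-fifths of those hits to drop out once composition is held within 1-kb windows. I'll therefore run the same shuffle at both scales and test each isolate twice.

I mustn't label the dropouts "random". Their excess might come from diffuse G-rich stretches or from repeats and clustered motifs, and that question is still open. The slide will show both verdicts, flag repeated motifs beside any excess, and highlight only isolates that pass twice.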